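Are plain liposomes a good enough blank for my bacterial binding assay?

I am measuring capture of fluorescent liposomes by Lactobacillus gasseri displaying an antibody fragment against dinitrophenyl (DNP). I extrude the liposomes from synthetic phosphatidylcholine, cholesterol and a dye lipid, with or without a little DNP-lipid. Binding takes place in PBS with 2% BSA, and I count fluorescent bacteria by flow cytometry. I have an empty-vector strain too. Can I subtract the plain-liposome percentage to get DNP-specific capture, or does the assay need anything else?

Yes, that subtraction suits your system, and you can keep your buffer.

The case in which a target-free particle makes a misleading blank on lactobacilli involves membranes that come from cells. Env-deleted virus-like particles, for example, keep the glycoproteins of the cells that made them. These probably bind bacterial lectins, which BSA does not block, and the blank can end up stickier than the test particle. Adding 50 mM methyl-α-D-mannopyranoside during binding can reduce that background.

Your ingredient list rules out this cause. Phosphatidylcholine, cholesterol and the two labeled lipids supply no glycoproteins or glycolipids, so there is no sugar-mediated attachment to compete away. I would proceed in the ordinary manner.

1. Match the two preparations by lipid concentration, and confirm that their size and brightness are similar.
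2. Put equal numbers of washed bacteria into each tube, and test both preparations on both strains. Include bacteria without liposomes to set the fluorescence gate.
3. Try several liposome doses in a fixed volume of your PBS with BSA. Pick one that gives a clear signal while the controls stay low.
4. Give every tube the same incubation and washes. Leave out detergent, which can disrupt liposomes.
5. Gate on bacteria and record the percentage that are fluorescent. A liposome-only tube will show whether free liposomes fall in that gate.
6. Calculate DNP-specific capture on the display strain as the percentage positive with DNP liposomes minus the percentage positive with plain liposomes.
7. Repeat the calculation for the empty-vector strain. A difference near zero there supports attributing the capture to your antibody fragment.

Show the four underlying percentages with your result, and repeat the assay with independent cultures. It also helps to stain for the displayed fragment in a separate tube, because cells that keep a plasmid do not all display its product, and that limits how many can capture anything specifically.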